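When can a real effect be pinned on the wrong actor? Mice engineered with γGT-Cre are meant to lose a gene in the kidney, but can lose it in the spine as well. Their crooked vertebrae, easily read as a consequence of kidney trouble, possibly result from that local deletion.

In the yeast-infected mouse tongue, a brief antibody treatment meant to remove macrophages instead removes certain dendritic cells, for unknown reasons. These carry the macrophage marker CD64, so macrophages can receive the credit for their activity. Both mistakes come from a label that covers more than its users think.

**Exercise**

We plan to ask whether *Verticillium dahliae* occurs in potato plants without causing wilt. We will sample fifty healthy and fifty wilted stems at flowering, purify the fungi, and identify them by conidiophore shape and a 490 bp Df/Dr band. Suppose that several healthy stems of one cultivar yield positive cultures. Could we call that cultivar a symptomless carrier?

**Solution**

The inference passes through one supposedly exclusive label. The band stands where CD64 did, and any other fungus producing it would have its habits ascribed to *V. dahliae*. Carriage would be overstated, and the cultivar might be thought to tolerate a fungus that it never held. The mouse cases share this reasoning, but don't explain why primers cross-react.

That remains unknown for Df/Dr, which can give the same band from *Gibellulopsis nigrescens*, a similar fungus of potato, and from *V. isaacii* and some *V. longisporum*. Even with host and morphology in agreement, the finding is presumptive. Sequence isolates from both groups using ITS1/ITS4, and place them in a tree with authenticated *Verticillium* and *G. nigrescens* references. Trust a clean sequence over the band. Claim carriage only for isolates that group with *V. dahliae* after A1f/A1r has excluded *V. longisporum*.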